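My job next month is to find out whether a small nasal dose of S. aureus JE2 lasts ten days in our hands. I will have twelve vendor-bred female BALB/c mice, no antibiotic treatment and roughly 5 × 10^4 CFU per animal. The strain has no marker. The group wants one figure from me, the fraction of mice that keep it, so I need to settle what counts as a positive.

Most people would plate the noses, confirm the species and perhaps check for ST8. But these mice can return a different ST8 strain without detectable JE2, probably a resident that shuts it out, so I could score failures as successes.

I'll take nasal and fecal cultures on delivery and cage some sham-dosed mice separately. Then I'll spa type 14 random day-ten colonies per animal alongside verified stock, the inoculum and any delivery or sham isolates. Shared types or missing baselines will need genome comparison. My positives will be mice with JE2 matches, provided that strain is absent from delivery and sham cultures.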